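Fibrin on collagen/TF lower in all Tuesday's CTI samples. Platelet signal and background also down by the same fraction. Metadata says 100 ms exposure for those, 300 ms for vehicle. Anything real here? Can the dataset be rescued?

Probably not. Equal drops in fibrin, platelets and background are what a shorter exposure produces, and 100 ms should give about a third of the signal at 300 ms. You can likely rescue the data if you have the raw images.

1. Check that gain, binning, illumination and objective matched, and that the vehicle images aren't saturated. Clipped intensities can't be recovered.
2. Subtract the camera offset using dark frames at each exposure, which you can take now with the same settings.
3. Divide by exposure time, then subtract local background.
4. Redo coverage with one threshold on the corrected images, since the original threshold will have missed dim fibrin in the CTI samples.

For a quick check, compare background-subtracted fibrin to platelet ratios. Exposure cancels if both channels changed equally, so matching ratios argue against a selective fibrin effect. CTI can reduce fibrin on collagen/TF at arterial shear, though not in every setup, so check any drop that survives correction in a run with matched exposures.

Scaling won't recover faint fibres lost in noise, so treat small residual differences and onset times cautiously. Imaging one stable fluorescent slide at both exposures will verify the correction.

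If you only have autoscaled exports, or saturation is widespread, repeat with paired CTI and vehicle samples on the same day, using a saved acquisition preset.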